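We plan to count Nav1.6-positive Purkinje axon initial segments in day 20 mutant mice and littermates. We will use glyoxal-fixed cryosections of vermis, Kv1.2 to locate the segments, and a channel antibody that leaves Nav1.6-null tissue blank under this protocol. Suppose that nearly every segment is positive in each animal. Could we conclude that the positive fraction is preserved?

Best answer. Nonspecific staining is the obvious worry, but the blank null tissue disposes of it. Your design also uses binding to stand for presence, which can fail when a site is concealed. A mutant bacterial protein, for instance, can reach the surface yet go unstained, probably because it folds differently.

That error needs occupied structures to be scored as empty. It is probably why paraformaldehyde and a weak antibody can suggest a Nav1.6 deficit that better preparation removes. You are using a fixative suited to this channel, and your supposed result leaves almost no negatives to explain. Uncovering more sites could hardly raise either count.

So yes, take it at face value, with no restaining. Divide positive segments by Kv1.2-identified segments for each mouse, and report that the proportion carrying Nav1.6 is preserved in the mutants.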